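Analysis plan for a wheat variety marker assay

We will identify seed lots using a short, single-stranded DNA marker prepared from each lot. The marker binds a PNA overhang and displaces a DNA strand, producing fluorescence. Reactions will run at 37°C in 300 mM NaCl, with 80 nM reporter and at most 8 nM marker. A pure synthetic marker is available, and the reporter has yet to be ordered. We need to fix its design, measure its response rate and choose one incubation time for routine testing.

We will give the PNA a full ten-base toehold and schedule readings over tens of minutes. All-DNA rules suggest that six bases suffice for about 10⁶ M⁻¹s⁻¹. Displacement from PNA instead keeps accelerating through ten bases and only approaches 10⁵ M⁻¹s⁻¹, so those rules could make a true positive look weak or absent.

The remaining steps are as follows.

1. We will choose an unstructured marker region that avoids purine-rich or self-complementary PNA. It must match perfectly around the toehold–duplex junction, because a mismatch on either side strongly slows DNA inputs.
2. If the PNA must be shorter, we will trim the duplex and confirm its stability. Losing a few base pairs there matters little, whereas each lost toehold base can cost up to twofold.
3. We will use natural D-DNA for the displaced strand, since natural inputs displace L-DNA more slowly.
4. We will estimate the time to 90% signal as t90 ≈ 2.3/(kR), where R is reporter concentration. At 80 nM, this is about five minutes for an optimistic 10⁵ M⁻¹s⁻¹ and 16 minutes for 3 × 10⁴ M⁻¹s⁻¹.
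5. We will record pure marker and a marker-free blank every 20 seconds for at least an hour. A separately annealed mixture of the same composition will establish the endpoint, because slow traces can appear complete.
6. We will fit F(t) = F₀ + A[1 − exp(−k_obs·t)], where F₀ is the starting signal and A is the total rise, and calculate k = k_obs/R. Repeating at 160 nM should double k_obs. If it does not, we will investigate before reporting k.
7. We will set routine incubation to at least the measured t90. If that is inconvenient, we will raise R and recheck background.

The planning rates come from one family of unstructured sequences read through a separate downstream reporter. Our GC content and labels may shift them, so the measured rate will govern the final protocol.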